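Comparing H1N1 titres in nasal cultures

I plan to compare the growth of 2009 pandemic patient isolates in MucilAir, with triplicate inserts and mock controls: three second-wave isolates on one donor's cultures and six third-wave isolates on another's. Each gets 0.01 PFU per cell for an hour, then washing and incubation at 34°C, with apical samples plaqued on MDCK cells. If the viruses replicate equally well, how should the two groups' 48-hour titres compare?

Let's draw two boxes, with the second-wave isolates on donor A in one and the third-wave isolates on donor B in the other. Dose, temperature and plaque assay are shared, but whenever we change wave we also change tissue. To expect matching titres from equally fit viruses, we have to assume that the two donors support influenza equally well.

That is a weak assumption for primary nasal epithelium. These cultures retain donor differences in the proportions of ciliated and secretory cells, sialic acid receptors, mucus and interferon responses. At 0.01 PFU per cell, the 48-hour titre reflects several rounds of infection, so modest differences compound. As a rough illustration, twice the yield per cycle over three or four cycles gives eight to sixteen times as much virus. Approaching a plateau could narrow that gap, but the plateau can also depend on the donor. A donor effect of severalfold to roughly tenfold is plausible, which is as large as the difference we might hope to find between closely related isolates.

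Do our controls help? Triplicate inserts tell us about variation within one donor, and mocks tell us about uninfected tissue. Neither measures how permissive A is relative to B. Having six isolates agree doesn't help either, because all six share the same donor effect.

So even if the viruses replicate equally well, we should not expect the groups' titres necessarily to match. They are likely to be offset towards whichever donor is more permissive, in a direction we can't predict, and matching titres could equally conceal a real viral difference. We should run all nine isolates side by side on the same donor and batch, ideally repeating on two more donors, and sample at 24, 48 and 72 hours. If inserts are scarce, we can split both waves across both donors and compare within each. Only then does equal replication predict similar titres.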